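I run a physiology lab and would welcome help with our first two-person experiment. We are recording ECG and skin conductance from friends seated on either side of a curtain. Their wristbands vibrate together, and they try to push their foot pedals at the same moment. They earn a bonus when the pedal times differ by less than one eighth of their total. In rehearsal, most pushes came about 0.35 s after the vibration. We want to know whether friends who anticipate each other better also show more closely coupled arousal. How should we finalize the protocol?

Change the bonus rule before collecting data. At your rehearsal speed it tolerates a gap of nearly 90 ms, which two people will often achieve by stamping as soon as they feel the buzz. This weakness of button games in brain imaging applies equally to pedals, and it means your bonuses may reflect little anticipation.

Start by timing each response, RT, in seconds from vibration onset. Convert any value under 1.6 s to A = (exp(RT) − 1)/2.5, and let A equal RT for the rest. Pay when |RT1 − RT2| < (A1 + A2)/8. The tolerance at 0.35 s is now about 42 ms, and it grows without a perceptible step. Always take the gap from the actual pedal times, as converted times would remove the handicap.

Pair this with a clear briefing: "Push when you expect your friend to push. Plan your timing before each buzz. Going quickly makes the bonus harder to earn." Keep the equation and the 1.6 s boundary private. Offer about 5 s of planning, close the round 6 s after the buzz, and dock early or omitted pushes.

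Next, test it on your equipment, because the supporting evidence is slim and labs do not all see the same thing. Ask some pairs to stamp as fast as possible and others to coordinate. Stamping will still earn some bonuses. If it earns as many, make the fast tolerances stricter while preserving a nearly continuous curve.

When analyzing, follow performance across blocks and view pedal times and raw gaps with the bonuses, since long waits are scored leniently. Rescore combinations of people from different sessions, whom actual friends should outperform. Subtract those combinations' physiological coherence too, because a shared buzz can arouse both people at once. Longer rounds change the task rhythm, so take your frequency band from the spectrum averaged over every condition. Do not assume the revised game will strengthen coupling.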